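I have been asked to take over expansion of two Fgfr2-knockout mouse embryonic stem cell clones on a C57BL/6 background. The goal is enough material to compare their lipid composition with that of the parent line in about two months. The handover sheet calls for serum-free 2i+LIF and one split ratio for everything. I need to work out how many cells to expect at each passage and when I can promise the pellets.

I should not forecast knockout yields from the parent. Fgf4-mutant E14tg2a subclones grow much more slowly in long-term serum-free 2i+LIF, despite MEK already being inhibited. That is bench experience with an unknown cause. My gene and background differ, so it gives me a reason to check these clones.

I will bank early, then count both clones and the parent side by side for several weeks, with and without 10% fetal bovine serum, adding a mock-edited subclone if available. Serum is a workable option for the Fgf4 mutants, though not demonstrably the best.

Each passage gives me F, harvested cells over seeded cells. Reaching N cells in k passages takes at least N/F^k, assuming constant F and complete replating.

If nothing slows, I stay serum-free. If only the knockouts slow and serum helps, I expand in serum, expose the controls identically, and withdraw it at least a day before harvest. Slow controls or no benefit would send me to examine the medium, selection and clones.

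I will start the counts now and promise a date once I have them.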